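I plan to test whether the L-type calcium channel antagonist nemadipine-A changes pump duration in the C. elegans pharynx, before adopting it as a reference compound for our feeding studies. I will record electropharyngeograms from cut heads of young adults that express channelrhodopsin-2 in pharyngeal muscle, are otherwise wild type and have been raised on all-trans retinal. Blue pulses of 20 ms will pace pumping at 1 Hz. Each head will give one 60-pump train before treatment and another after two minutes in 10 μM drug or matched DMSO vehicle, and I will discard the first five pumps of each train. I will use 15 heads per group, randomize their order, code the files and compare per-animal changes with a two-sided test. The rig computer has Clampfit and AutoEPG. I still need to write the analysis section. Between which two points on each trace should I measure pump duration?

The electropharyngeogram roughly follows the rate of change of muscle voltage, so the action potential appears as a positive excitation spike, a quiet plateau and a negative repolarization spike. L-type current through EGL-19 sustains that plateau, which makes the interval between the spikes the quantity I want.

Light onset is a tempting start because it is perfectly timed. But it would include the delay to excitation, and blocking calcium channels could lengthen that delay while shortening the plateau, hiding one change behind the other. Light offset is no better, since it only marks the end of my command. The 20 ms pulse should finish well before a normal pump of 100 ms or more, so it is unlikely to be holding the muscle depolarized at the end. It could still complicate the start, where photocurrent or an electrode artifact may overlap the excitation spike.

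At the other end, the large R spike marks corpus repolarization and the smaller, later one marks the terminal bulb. So has the pump actually finished at R? Only the corpus has repolarized by then, and nothing guarantees that the drug affects both regions equally. If it changed the terminal bulb's timing, E to R could stay constant and I would wrongly report no effect. Results differ between labs on this, so I will treat it as a risk to check in my own traces.

I will measure full duration from the peak of E, taking care to skip any earlier photocurrent peak, to the small terminal bulb spike, r. I will report E to R alongside it, so that a change confined to the last part of the pump is visible. The test stays two-sided.

Because r is small enough for software to miss, I will mark it by hand in Clampfit while the files are coded, searching all the way to the next pump. Where it is unclear, I will record it as missing and report the scorable fraction for each group. An unchanged E to R interval alone will not count as unchanged pump duration.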